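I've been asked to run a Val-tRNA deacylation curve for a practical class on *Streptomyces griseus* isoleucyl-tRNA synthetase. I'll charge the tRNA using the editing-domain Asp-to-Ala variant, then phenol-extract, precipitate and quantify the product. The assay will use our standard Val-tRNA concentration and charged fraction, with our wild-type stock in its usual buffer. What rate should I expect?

A variant built to lack one function makes me pause, since the altered part may serve others. Replacing trypsinogen's leading segment to change its activation also reduces its yield, possibly through poorer folding. Likewise, this alanine slows synthesis by the *S. griseus* enzyme about threefold as well as disabling editing.

To distort a rate, though, the altered protein has to be working while the clock runs. Mine only makes the substrate, and the phenol removes it. The amount of charged tRNA is fixed by measurement, so how quickly it was made is irrelevant. I expect our normal wild-type deacylation rate, and will use the usual time points.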